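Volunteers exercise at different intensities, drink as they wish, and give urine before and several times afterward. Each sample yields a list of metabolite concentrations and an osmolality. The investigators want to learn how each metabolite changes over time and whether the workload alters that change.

A metabolite amount m and total solute amount S share a urine volume V. Concentration is C = m/V and osmolality is approximately O = S/V, so C/O cancels water. With m/S steady, log C against log O has slope one.

Noise floors, imputed constants and dilution-independent compounds instead give C = k, with slope zero. Division yields k/O, creating a false fold change of O(before)/O(after) that varies with drinking.

Therefore, first confirm quantifiability in every group's most dilute samples. Then examine the slope, pooled and within groups. Divide only metabolites that remain measurable and track osmolality.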